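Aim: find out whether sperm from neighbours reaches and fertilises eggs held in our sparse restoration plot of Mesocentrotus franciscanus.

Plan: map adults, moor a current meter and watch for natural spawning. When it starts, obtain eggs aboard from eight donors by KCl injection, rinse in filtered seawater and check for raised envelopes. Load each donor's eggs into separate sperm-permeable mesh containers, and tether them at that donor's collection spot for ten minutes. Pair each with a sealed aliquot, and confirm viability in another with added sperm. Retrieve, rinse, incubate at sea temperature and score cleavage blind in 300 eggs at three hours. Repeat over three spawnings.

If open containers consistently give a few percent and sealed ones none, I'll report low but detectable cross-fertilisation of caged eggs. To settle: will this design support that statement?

A cleaving egg at three hours is what we count, so let's trace how one could get there. It starts in a donor injected on deck, where it might meet sperm from an injected male or a wet pipette. Red urchins have separate sexes, so selfing would need a rare hermaphrodite. In either case, sperm acquired before loading should show up as raised envelopes or as cleavage in the sealed aliquot. That aliquot also covers activation by KCl or rinsing.

Next the egg goes into the sea. Could jostling against mesh mimic fertilisation? It might damage eggs, but it is very unlikely to produce regular cleavage across eight donors and three spawnings. Sperm shed aboard could bypass the sealed control if it reached the water, but injected animals ordinarily spawn into containers, and stray drips would dilute quickly. Eggs could also meet naturally released sperm during descent, or carry some back in their jelly. That blurs the ten-minute exposure, but it is still fertilisation by another animal. The same holds for sperm from outside the plot, and the map and current record will help us judge how likely neighbours are as the source.

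Now we look at losses. Mesh slows water exchange, eggs age while waiting, and a short deployment can miss a sperm plume. These mostly lower the count, and the aliquot with added sperm tells us whether the eggs were competent and had time to divide at sea temperature. Three hours should normally allow first cleavage. Caging also holds eggs in place when they would otherwise drift, so our percentage could differ from the natural rate in either direction, but the statement is explicitly about caged eggs.

We should go ahead as planned. A few percent of 300 is roughly ten embryos per container, against none in sealed partners. I am fairly confident that this pattern would support low but detectable cross-fertilisation of caged eggs, with little risk of a handling artefact.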